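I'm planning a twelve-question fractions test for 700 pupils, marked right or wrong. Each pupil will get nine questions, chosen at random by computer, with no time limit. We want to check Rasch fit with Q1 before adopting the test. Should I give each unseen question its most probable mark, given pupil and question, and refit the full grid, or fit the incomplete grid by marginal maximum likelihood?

Weaker pupils won't have more unseen questions than stronger ones, since the computer deals everyone nine.

What separates your options is that the first treats an uncertain outcome as settled. Doing so repeatedly erases the surprises that a statistical model requires. A quarter of your grid would contain no careless slips or unexpected successes, and Q1 could read that unnatural tidiness as misfit, leading you to abandon a good test.

Take the second option. On five-item scales with similar gaps, entering the most probable answer can get a true Rasch model rejected most of the time, even after refitting, while using observed answers alone stays much nearer the nominal rate. I suspect the same for twelve questions, though the size may differ. To find out, simulate pupils from your fitted model, hide three marks each at random, and run both analyses many times. The incomplete-grid analysis should reject much closer to your chosen significance level.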